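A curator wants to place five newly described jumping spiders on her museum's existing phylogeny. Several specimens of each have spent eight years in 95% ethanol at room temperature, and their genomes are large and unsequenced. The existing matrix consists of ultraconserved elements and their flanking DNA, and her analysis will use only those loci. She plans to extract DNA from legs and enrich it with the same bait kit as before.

1. What is the usual approach, and what is its flaw?

DNA capture is usual, but it recovers only baited loci.

2. When does that flaw matter?

It matters when you need thousands of coding sequences from large genomes. Then you should first try whole-body TRIzol extraction and amplified cDNA sequencing, because spider RNA can survive years in 95% ethanol.

3. Should the curator change her plan?

No. She needs exactly the baited loci, including flanks that transcripts would often miss. She should capture them from leg DNA and extend her matrix.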